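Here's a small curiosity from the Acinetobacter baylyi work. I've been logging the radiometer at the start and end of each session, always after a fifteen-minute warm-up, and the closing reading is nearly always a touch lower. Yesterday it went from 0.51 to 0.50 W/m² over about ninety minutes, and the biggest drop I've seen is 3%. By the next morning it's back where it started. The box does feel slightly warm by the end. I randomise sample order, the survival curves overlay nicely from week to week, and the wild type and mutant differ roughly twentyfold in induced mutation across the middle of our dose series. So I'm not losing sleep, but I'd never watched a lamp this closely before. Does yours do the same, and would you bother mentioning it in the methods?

That sounds like normal lamp behaviour. Assuming yours is a low-pressure mercury tube, output depends on the temperature of the tube wall, so it commonly sags a little as an enclosed box warms and recovers overnight. The sensor may drift slightly with temperature too. Yesterday's change was only one step in the last digit, and even 3% is negligible beside a twentyfold difference, especially with randomised sample order.

I'd give it one sentence in the methods: "Irradiance was measured before and after each session, following a 15-minute warm-up, and fell by no more than 3%." Alongside that, report:

- The lamp type, wavelength and distance from the samples.
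- The radiometer model and typical irradiance.

Carry on as you are, and keep the log, since the opening readings will show when the tube is ageing.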